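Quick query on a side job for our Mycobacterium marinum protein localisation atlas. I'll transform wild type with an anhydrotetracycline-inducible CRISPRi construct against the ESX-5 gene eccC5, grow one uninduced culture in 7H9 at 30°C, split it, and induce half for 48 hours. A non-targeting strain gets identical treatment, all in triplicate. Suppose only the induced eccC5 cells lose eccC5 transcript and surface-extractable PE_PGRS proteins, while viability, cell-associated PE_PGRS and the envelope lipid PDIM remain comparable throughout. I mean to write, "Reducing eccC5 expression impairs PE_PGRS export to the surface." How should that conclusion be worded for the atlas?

Loss of a protein from a surface extract could reflect less synthesis, dying cells or altered extraction, as well as impaired export. Comparable cell-associated PE_PGRS argues against a failure to make the proteins. They need not accumulate inside, since retained substrates can be degraded. Comparable viability matters because ESX-5 can be essential in this organism, and it makes general collapse an unlikely explanation at 48 hours.

Envelope differences deserve attention, because spontaneous PDIM loss changes permeability and can alter how well cells tolerate ESX-5 depletion. Here, though, the induced and uninduced halves come from the same culture, and PDIM was measured and remained comparable. A pre-existing lipid variant therefore cannot plausibly explain the contrast. The non-targeting strain covers anhydrotetracycline exposure and dCas9 induction, and the triplicates address ordinary extraction variability.

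CRISPRi can also affect cotranscribed genes, so the knockdown may not be perfectly confined to eccC5. That would matter for a claim that EccC5 alone accounts for the effect, or that it contacts these substrates directly. The proposed sentence offers no such mechanism, and its closest relevant neighbour, eccB5, belongs to the same secretion apparatus. An unrelated off-target effect is formally possible, but it would have to mimic precisely the defect expected from depleting the ESX-5 ATPase while sparing viability and substrate abundance. That is too remote to require complementation for an atlas entry.

The wording is also proportionate to the measurements. Reduced expression is what the transcript assay shows, and “impairs” claims neither a complete block nor an effect on every family member.

Keep the sentence as you have it: “Reducing eccC5 expression impairs PE_PGRS export to the surface.” Given the results you describe, I am confident it is supported without further qualification.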